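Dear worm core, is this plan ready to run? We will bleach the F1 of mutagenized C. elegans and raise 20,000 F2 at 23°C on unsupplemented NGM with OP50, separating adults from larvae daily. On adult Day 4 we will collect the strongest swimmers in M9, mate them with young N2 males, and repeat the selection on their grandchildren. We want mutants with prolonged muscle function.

We suggest one change first. Everything in your next round must pass through a few elderly parents. With a bottleneck of that sort, small or absent broods discard rare variants however accurate the assay is. Your males address the shortage of self-sperm, but a good swimmer that leaves few offspring can still drop out of the pool, and weak enrichment could be misread as an absence of useful mutations.

Unsupplemented plates look like the safest way to protect fertility, yet they can cost you progeny. Hermaphrodites given FUdR for just one day at the start of adulthood can produce more after Day 4 mating than those never exposed. This rests on little published work, and its basis is unknown.

Add 25 µM FUdR at 48 hours after bleaching, and wash the animals onto seeded, drug-free plates at 72 hours. Do not leave them on it as in a lifespan assay. Select at 144 hours, avoiding azide, and keep your young males. Before committing all 20,000, run wild type with and without the pulse, both mated and unmated, and let the viable offspring counts set how many swimmers you keep.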